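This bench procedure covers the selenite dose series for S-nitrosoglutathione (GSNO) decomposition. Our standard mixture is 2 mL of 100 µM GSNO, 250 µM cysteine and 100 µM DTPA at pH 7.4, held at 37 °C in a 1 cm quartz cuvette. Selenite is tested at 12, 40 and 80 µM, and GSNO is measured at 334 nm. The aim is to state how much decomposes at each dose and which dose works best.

1. Scan GSNO before adding selenite and, last, cysteine. This fixes the starting absorbance.
2. Collect full spectra every 30 seconds for 30 minutes, beginning immediately. Decomposition can be over in five minutes or less.
3. Plot A = A334 − A500 and use its minimum to calculate the fraction decomposed, (A_start − A_min)/A_start. This step matters most. Secondary products can later build a stable plateau that survives the A500 correction, and using that plateau can hide about half of the true loss.
4. Give the time of the minimum, and mark the fraction as a lower bound if absorbance recovers. The two phases may overlap.
5. Examine the spectra. Loss of the 334 nm band supports completion, while growth in uncorrected A480 indicates products.
6. Fit A(t) = c + a·exp(−bt) to the decline only, and compare half-times, ln(2)/b. Extent cannot distinguish doses that all finish.
7. Include 1 and 3 µM selenite, which obscure the extent less, and a selenite-free cuvette to measure background loss.
8. Repeat any run that has only a late reading, because it cannot give percent decomposition.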